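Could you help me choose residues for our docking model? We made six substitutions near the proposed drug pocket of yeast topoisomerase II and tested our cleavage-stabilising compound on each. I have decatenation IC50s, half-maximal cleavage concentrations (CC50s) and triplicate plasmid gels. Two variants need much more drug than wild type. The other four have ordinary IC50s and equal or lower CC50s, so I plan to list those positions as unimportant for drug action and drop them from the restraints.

Keep those four positions until you know how much DNA each variant breaks. CC50 locates the middle of a curve however shallow it is, and inhibition of decatenation does not guarantee trapping. You could be discarding a substitution that nearly abolishes poisoning.

1. Confirm matched enzyme and DNA concentrations, comparable drug-free activity and saturating drug.
2. Requantify the induced band as a percentage of input DNA, using linear plasmid for double-stranded breaks or nicked plasmid for single-stranded breaks. Do not normalise to each curve's maximum.
3. Fit cleavage = baseline + A × c^h/(CC50^h + c^h), where c is concentration and h is the Hill slope. Give every enzyme its own baseline.
4. Divide each variant's net maximum, A, by wild type's, with uncertainty from your triplicates. This is the number your decision lacks.

Treat a substitution as tolerated only if both A and potency survive. A markedly reduced A supports resistance and makes that CC50 unreliable. No cutoff is validated, so label modest losses as partial responses. Positions with reduced A remain candidates for your model, although reduced trapping does not prove direct contact.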